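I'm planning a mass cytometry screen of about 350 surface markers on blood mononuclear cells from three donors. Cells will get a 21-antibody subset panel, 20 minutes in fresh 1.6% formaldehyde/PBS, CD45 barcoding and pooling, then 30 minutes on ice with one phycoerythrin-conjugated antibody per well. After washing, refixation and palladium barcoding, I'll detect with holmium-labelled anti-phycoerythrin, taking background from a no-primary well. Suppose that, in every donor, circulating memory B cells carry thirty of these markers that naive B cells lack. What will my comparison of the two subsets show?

Let's follow one marker through. We stain the subset panel on live cells, but every screening antibody meets an epitope that has already seen formaldehyde. That modifies lysines and crosslinks proteins, and 20 minutes at 1.6% is enough to weaken or abolish binding of some clones.

We might hope this cancels, since both subsets share a tube. But if memory cells would read 100 and naive cells zero, destroying the epitope leaves both at zero. All three donors would repeat that loss.

We can also gain signal. Fixation can increase nonspecific binding and make membranes leaky enough to expose internal antigen. Uniform stickiness would largely cancel, but memory cells are somewhat larger and have different internal stores. Our no-primary well measures only background from the detection step, so it reveals neither problem.

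We should therefore expect to recover probably most of the thirty, with some weakened or missing, and possibly a few differences that don't exist on living cell surfaces. Which clones fail needs testing. We should preferably barcode and stain with the phycoerythrin antibodies on live cells, then fix. Otherwise, we need a fixed versus live comparison before trusting negatives, and live-cell confirmation of hits.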